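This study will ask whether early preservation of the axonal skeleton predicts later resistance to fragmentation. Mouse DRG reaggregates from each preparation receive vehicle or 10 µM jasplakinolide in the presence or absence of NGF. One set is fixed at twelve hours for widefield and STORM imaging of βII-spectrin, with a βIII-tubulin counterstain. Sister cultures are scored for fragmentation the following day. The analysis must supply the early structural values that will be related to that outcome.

Spectrin order and spectrin coverage can change in opposite directions. Early deprivation lowers order while sparing coverage, whereas this drug dose retains order through most of the axon but depletes some stretches. A predictor based on rings alone would treat patchy axons as fully preserved, distorting any association with survival. Two predictors will therefore be carried forward.

Axons will be chosen from tubulin images and retained regardless of spectrin staining. Sampling will run from about 3 mm beyond the somata to 40 µm before the tips. Evidence for weaker proximal periodicity is sparse, so healthy controls will validate this zone.

Coverage will equal spectrin-positive centerline length divided by total centerline length. Gaps will count only where tubulin is continuous and in focus. Order will equal the autocorrelation peak near 190 nm minus the trough near 95 nm, using 10 nm bins and 1,900 nm segments averaged per axon. Empty segments will be excluded, then restored as a sensitivity check.

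Each predictor will be related to sister-culture fragmentation, accounting for treatment. NGF-fed drug controls will establish the size of the coverage loss.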